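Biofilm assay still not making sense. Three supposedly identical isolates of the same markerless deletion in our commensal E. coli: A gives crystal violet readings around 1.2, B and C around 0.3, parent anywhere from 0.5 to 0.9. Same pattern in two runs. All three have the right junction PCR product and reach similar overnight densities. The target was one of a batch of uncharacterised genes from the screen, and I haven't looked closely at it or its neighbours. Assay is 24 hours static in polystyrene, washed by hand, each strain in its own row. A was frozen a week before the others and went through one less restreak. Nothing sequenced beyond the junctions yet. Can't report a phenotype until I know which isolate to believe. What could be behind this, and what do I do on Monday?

Don't believe any one isolate yet. My best bet is that they differ in a phase-variable adhesin, most likely type 1 fimbriae, or possibly antigen 43. Picking single colonies can capture different states, while a shifting mixture would explain the parent's variable, intermediate readings. If your target is a recombinase or switch regulator, the deletion may even have locked A on and B and C off.

Next comes a secondary mutation, for example in rpoS or the flagellar or curli regulators, which the different passage histories would allow. Plate position could also contribute, since each strain has its own row and therefore its own evaporation and washing. A retained copy of the gene is worth excluding with an internal PCR.

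On Monday, first run the target through BLAST and InterPro and inspect its neighbours for recombinases, adhesin genes and inverted repeats. Streak all four strains from the freezer, and start static LB cultures directly from the stocks. On Tuesday, run orientation PCR across the fim switch, fimS, and any candidate switch by your target. Test yeast agglutination with and without 1% mannose too. If A agglutinates strongly, mannose blocks it, and B and C barely react, type 1 fimbriae are the likely cause.

Then repeat the assay with three colonies per strain, matched starting densities, scattered positions and medium in the outer wells. Include wells with 1% methyl mannoside, read growth before washing, and wash by dunking the whole plate. If the difference disappears in the untreated wells, suspect the layout or an unstable state. If it persists without a switch to explain it, sequence all four genomes, preferably with long reads.

To report a phenotype, compare independent mutants and parent in the same switch state, and complement the deletion. If the gene controls switching, complementation should restore a mixture, and that control is your finding.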